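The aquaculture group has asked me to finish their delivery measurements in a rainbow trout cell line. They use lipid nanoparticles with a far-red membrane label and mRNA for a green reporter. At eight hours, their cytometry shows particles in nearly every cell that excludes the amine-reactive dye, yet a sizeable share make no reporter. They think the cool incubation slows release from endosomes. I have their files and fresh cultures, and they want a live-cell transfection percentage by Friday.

First I will back-gate the particle-positive, reporter-negative cells onto scatter and check them with propidium iodide and Annexin V. Lipid particles can create an injured, low-forward-scatter group that takes up cargo well but makes almost no protein, and an amine-reactive dye may pass many as alive. The evidence comes from cancer lines, with the dye gap shown only for eFluor 450 in HeLa, so trout cells need their own check.

Unfixed, treated cells will get 5 µg/mL propidium iodide plus titrated Annexin V in binding buffer with calcium. I will allow 15–30 minutes at room temperature, protected from light, then add buffer and acquire without a wash.

If d is the damaged fraction of singlets and e is the fraction their dye removes, damaged cells form (d − e)/(1 − e) of their live gate. Assuming those express nothing, their percentage is too low by that proportion.

I will report transfection among stain-negative cells with normal scatter, alongside the damaged fraction. Slow release remains plausible for healthy nonexpressers.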